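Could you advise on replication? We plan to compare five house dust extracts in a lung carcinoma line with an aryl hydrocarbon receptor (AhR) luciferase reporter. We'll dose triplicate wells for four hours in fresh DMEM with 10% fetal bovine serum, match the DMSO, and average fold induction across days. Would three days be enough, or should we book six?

Every value you average will be divided by a control kept in a complicated broth. If a broth provides the activity under test, the control reads high and the samples seem to contribute little, however often you repeat them. Microbiologists see this when bacteria make product from the yeast extract in their medium, so that adding the intended raw material hardly raises output.

Your DMEM may be doing likewise, shrinking every fold induction and making different dusts look alike. In HepG2 reporters it can give a few hundred times the signal of phosphate-buffered saline (PBS), even after dark storage. Bovine serum suppresses that by anything from a third to nearly all, so the denominator also wanders between days.

I can't be sure about lung cells, so spend your first few days comparing vehicle in medium, PBS and pure adult human serum, with and without the AhR blocker CH-223191 at 10 µM. Look for a low, repeatable baseline that barely drops. If PBS passes, rinse and dose in warm calcium- and magnesium-free PBS, check attachment, and calculate replication from the variation there. Reserve some days for human serum too, because the fluid can reverse which extract comes first.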